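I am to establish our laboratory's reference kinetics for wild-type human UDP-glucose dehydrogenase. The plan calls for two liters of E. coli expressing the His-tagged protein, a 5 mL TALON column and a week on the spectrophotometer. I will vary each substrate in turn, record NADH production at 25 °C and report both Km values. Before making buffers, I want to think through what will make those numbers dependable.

A hasty result would put the Km for UDP-glucose about twofold too high and the Km for NAD+ very roughly ten- to twentyfold too high. It would also credit the enzyme with a lag that comes from a passenger, UDP-4-keto-xylose. This inhibitor occupies about three quarters of the subunits after expression in E. coli and holds the hexamer inactive. It competes with UDP-glucose, while the NAD+ shift probably reflects the extra NAD+ needed to activate the inhibited hexamer.

SDS-PAGE and specific activity would give me no warning, and high salt, dialysis and gel filtration all leave it in place. Borate removes it while preserving activity, so that is the buffer I must add to my list.

My base buffer is 50 mM Na/K phosphate, pH 7.8. Once the column is loaded, I will take each wash to baseline.

1. I will start with base buffer plus 300 mM NaCl and 5 mM imidazole.
2. I will switch to base buffer plus 1 M NaCl.
3. I will follow with base buffer plus 10% glycerol.
4. I will run **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm is over. Twenty column volumes, or 100 mL, is my first guess at how much to make. Glycerol stays out of this bottle because it complexes borate and lowers the pH.
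5. I will elute in base buffer plus 300 mM imidazole and dialyze.

Should a lag persist, I will scan imidazole-free protein at about 7 mg/mL in a short-path cuvette, boil it for one minute, cool it, spin it and scan the supernatant. Remaining nucleotide would call first for a longer wash.

I expect the stripped hexamer to dissociate more readily and still show mild negative cooperativity for NAD+. Our reference values will come from this borate-washed preparation.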